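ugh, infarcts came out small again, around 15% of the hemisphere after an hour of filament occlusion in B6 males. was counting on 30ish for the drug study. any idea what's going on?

My best bet is incomplete occlusion from a filament that's slightly small or slipping back, since a solid hour in B6 males should get you around 30% or more. In order, I'd check these:

1. The filament may not be sealing. Doppler flow should fall below about 20% of baseline and stay there all hour. A shallow drop calls for a bigger tip or deeper placement, while upward drift calls for a firmer tie. Try fresh silicone tips of 0.21–0.22 mm for 22–26 g mice, or about 0.23 mm for heavier ones, advanced 9–10 mm from the bifurcation to light resistance.

2. The mice may be getting cold, which is strongly protective. Suspect this if the flow drop is good. Hold rectal temperature at 37 °C and use a warmed cage for a couple of hours afterwards, and during occlusion if they wake.

3. Anaesthesia may be protecting them. Keep isoflurane near 1.5% or wake them during the occlusion.

4. The measurement may be reading low. Run TTC at 24 hours, include the whole lesion, and check whether your 30% target was oedema corrected, because uncorrected figures run much higher.

Your existing slices are the quickest clue. A mix of big and tiny infarcts points to inconsistent occlusion, whereas uniformly striatal lesions suggest a consistently mild insult, and the Doppler will tell you whether that's from a leak.

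Before the drug study, run four or five mice with fresh, size-matched filaments, continuous Doppler and logged temperatures. Keep the common carotid tied throughout occlusion to limit residual flow. If all that looks right and lesions are still small, try 75 minutes, then 90, expecting more deaths. Size the study from that pilot's spread, since a consistent 25% is perfectly workable.

If your drug is an antithrombotic and you use bare nylon, near-complete reflow may leave little to treat. Before going longer, try dipping heat-blunted 6-0 tips repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-drying, to about 5 µg each. Collagen activates platelets, so it can keep flow low after withdrawal and enlarge infarcts. It isn't well established, so pilot it against bare tips.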